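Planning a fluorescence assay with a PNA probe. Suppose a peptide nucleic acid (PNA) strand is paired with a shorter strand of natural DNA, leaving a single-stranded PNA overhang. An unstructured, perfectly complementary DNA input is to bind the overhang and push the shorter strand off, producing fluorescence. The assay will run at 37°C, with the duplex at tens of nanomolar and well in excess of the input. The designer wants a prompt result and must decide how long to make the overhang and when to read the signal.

The overhang, or toehold, strongly affects the speed. In all-DNA systems at room temperature, rates level off near six bases, and it is tempting to stop there. For PNA–DNA duplexes at 37°C, however, the rate grows roughly exponentially from two to ten bases, by as much as a hundredfold. Even then, the rate constant only approaches 10⁵ M⁻¹s⁻¹, which is slow by all-DNA standards. A six-base design thus sacrifices speed, and an early reading can mistake an incomplete reaction for a low input concentration. These figures describe one family of unstructured sequences, so the procedure includes timing the actual probe.

1. Start with a ten-base toehold. Check for mismatches in or beside it, which can slow displacement a hundredfold or more.
2. If the construct is too long, shorten the paired region. Removing four base pairs there has little effect on the rate.
3. Keep the displaced strand as natural D-DNA unless mirror-image L-DNA is required. Natural inputs displace L-DNA more slowly.
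4. Estimate the time to 90% reaction as 2.3/(kC), where k is the rate constant and C is the concentration of the excess PNA–DNA duplex. Do not substitute the concentration of a downstream reporter. At 25 nM, provisional values of 10⁵ and 3 × 10⁴ M⁻¹s⁻¹ give about 15 and 51 minutes.
5. In the working buffer at 37°C, mix excess duplex with inputs that pair with six, eight and ten toehold bases. Include a control without input. Use DNA for this check, since RNA reacts up to about a hundredfold faster and can rank the lengths differently.
6. Record for at least an hour, and until every signal is level. Subtract the control and find when each curve reaches 90% of its final value.
7. Retain ten bases unless a shorter toehold matches or beats it, and base the reading window on the chosen probe's measured time.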